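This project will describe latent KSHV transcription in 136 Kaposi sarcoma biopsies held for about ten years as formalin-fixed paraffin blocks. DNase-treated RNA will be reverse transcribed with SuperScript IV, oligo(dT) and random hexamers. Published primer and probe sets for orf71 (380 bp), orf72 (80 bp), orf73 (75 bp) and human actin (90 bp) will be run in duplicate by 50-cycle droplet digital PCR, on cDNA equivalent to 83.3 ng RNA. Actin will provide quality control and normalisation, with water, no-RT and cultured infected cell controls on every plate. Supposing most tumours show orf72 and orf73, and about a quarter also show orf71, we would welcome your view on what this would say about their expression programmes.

The result would support widespread latent transcription, but it would not show that only a quarter of tumours express orf71 or that there are two expression programmes. The orf71-positive blocks would most probably be those with the best-preserved RNA or the most viral transcript.

The difficulty is amplicon length. Formalin fixation and ten years of storage leave RNA chemically modified and fragmented, often to roughly 100 to 200 nucleotides. Targets of 75 to 90 bases survive reasonably often, whereas a continuous, copyable stretch of 380 is rare. Random hexamers and 50 cycles cannot recover a template broken between the primer sites.

Your controls would miss this. Actin at 90 bp certifies only short fragments, and normalising to it does not correct the greater loss of a long target. Intact RNA from cultured cells will amplify well with all four assays.

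The biology points the same way. The main latent messages carrying orf72 also carry orf71 downstream, so a tumour with orf72 RNA should ordinarily contain orf71 sequence too.

Redesign the orf71 assay to about 70 to 90 bp and confirm comparable performance on fixed infected cells before using up the biopsy RNA. A roughly 380 bp actin assay on a subset would show whether the original positives track preservation. I would expect the short assay to detect orf71 in most of the orf72-positive tumours.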